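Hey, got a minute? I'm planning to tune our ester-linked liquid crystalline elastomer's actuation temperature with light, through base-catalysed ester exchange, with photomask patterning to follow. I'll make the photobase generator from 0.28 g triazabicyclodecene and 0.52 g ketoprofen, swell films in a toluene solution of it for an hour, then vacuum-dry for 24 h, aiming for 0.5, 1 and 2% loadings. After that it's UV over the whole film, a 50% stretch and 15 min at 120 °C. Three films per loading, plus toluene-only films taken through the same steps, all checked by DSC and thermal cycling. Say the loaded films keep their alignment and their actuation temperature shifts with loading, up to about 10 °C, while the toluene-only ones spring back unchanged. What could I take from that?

Let's start with what goes into the film. We have about 2.0 mmol each of triazabicyclodecene and ketoprofen, so we make a 1:1 salt with little free base. UV decarboxylates the ketoprofen and releases the base, but is the salt inactive beforehand?

At room temperature it may well be. At 120 °C we can't assume that, because proton transfer is reversible and carboxylate salts of this base can themselves catalyse transesterification when hot. Dark exchange could be considerably slower and still matter, since it only has to relax part of the stress within 15 minutes to fix some alignment. Every loaded film gets UV, and the toluene-only films contain no catalyst, so we could see the same results whether or not light does anything.

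We could therefore conclude that the additive enables alignment fixing and a loading-dependent shift of up to 10 °C under this treatment, consistent with ester exchange. We couldn't yet attribute either to light. Before patterning, let's take loaded films at each loading through the same stretch and heating in the dark, then compare alignment and DSC. If they spring back unshifted, masking is justified. If they change too, masked regions won't stay inactive, and we need a cooler or shorter anneal, or a more latent catalyst.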